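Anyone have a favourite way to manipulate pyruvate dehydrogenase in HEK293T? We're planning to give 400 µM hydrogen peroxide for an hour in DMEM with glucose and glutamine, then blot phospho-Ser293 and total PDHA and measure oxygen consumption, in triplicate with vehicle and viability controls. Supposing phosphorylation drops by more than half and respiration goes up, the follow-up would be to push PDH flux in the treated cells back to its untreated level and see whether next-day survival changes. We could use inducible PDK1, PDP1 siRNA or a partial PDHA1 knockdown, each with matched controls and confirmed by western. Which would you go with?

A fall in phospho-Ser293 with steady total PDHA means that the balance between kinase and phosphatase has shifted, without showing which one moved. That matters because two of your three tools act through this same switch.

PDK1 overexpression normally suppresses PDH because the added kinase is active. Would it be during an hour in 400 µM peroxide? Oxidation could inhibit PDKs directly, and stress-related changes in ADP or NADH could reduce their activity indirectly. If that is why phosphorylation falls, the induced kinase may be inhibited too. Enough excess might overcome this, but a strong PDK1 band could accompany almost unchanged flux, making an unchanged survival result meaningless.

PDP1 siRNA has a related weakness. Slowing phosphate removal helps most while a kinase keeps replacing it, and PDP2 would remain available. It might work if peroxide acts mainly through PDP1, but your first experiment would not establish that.

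Would it even establish that flux has risen? All three tools lower PDH activity, so they make sense only if there is an excess to remove. The blot reports one brake on the complex, but an oxidant could also attack its thiols, and extra oxygen consumption could come from glutamine. Your two results would fit either higher or lower flux, and argument cannot choose between them.

Limited experimental evidence suggests that peroxide at this dose can lower PDH activity even as phosphorylation falls, through reversible oxidation of the E2 subunit, DLAT, while glutamine supports a rise in respiration. Results differ between laboratories, so you need to check your own cells. If it happens there, any of these tools would push flux further from normal.

I would choose none of them yet. Give treated and vehicle cells a short pulse of uniformly labelled 13C-glucose at the end of the hour, in triplicate, and compare M+2 citrate relative to M+3 pyruvate. Five to ten minutes works in practice. Pick a suppressing tool only if flux rises, and if it falls, redesign the follow-up around restoring activity.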